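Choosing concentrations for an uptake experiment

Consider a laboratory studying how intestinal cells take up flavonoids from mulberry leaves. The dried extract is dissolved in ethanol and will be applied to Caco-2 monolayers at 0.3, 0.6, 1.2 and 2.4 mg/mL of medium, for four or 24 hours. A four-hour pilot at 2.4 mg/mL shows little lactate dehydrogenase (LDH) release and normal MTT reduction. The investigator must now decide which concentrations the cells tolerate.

Each working concentration needs its own test. Ethanolic extracts can give a bell-shaped leakage curve, in which the top dose looks harmless while doses four to eight times lower injure membranes. A likely explanation is that harmful hydrophobic constituents precipitate at high doses, reducing exposure.

First, design a twofold series covering all working doses and reaching about eightfold below the lowest. Here, seven concentrations span 0.0375–2.4 mg/mL. Dilute in ethanol, then transfer equal volumes into medium so that the solvent content is uniform. Run the series together with vehicle and full-lysis controls.

Second, examine solubility without cells. Read each mixture at 370 nm, which suits flavonoids, before and after brief, low-speed centrifugation:

Loss (%) = 100 × (before − after) / before

Loss that increases with dose signals precipitation. Clarifying the mixture is no cure, because it does not restore the missing material to solution.

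Third, measure LDH at both four and 24 hours, as prolonged exposure can shift damage to severalfold lower doses:

Release (%) = 100 × (treated − vehicle) / (lysis − vehicle)

Measure MTT on the same monolayers after washing, but never let it override LDH. Leaking cultures can go on reducing MTT for hours.

Fourth, plot release against dose and read from the bottom upward. Accept only tested concentrations below the first failure, conventionally release above 10%. If the lowest fails, extend the series downward. Distrust any return to baseline at higher doses.

Finally, add extract to cell lysate to see whether it suppresses the assay. A pass does not clear untested doses. Confirm tolerance in medium from the uptake wells themselves, because membrane damage distorts uptake.

The evidence for this pattern is narrow, precipitation is not its proven cause, and LDH inhibition may contribute. Some extracts will give steadily rising curves, so limits must be established for each preparation and cell line.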